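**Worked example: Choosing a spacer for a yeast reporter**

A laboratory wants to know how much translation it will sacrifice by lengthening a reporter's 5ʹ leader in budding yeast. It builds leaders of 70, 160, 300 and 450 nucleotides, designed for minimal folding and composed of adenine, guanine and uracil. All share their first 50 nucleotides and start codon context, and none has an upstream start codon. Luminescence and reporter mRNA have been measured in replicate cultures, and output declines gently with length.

These leaders contain no cytosine. That matters because selection against folding can enrich short C-rich motifs that repress initiation, and their accumulation makes length look more costly than it is. Such motifs cannot occur in these leaders. The cap-proximal sequence is shared as well, so there is no reason to rebuild the series, and the ordinary analysis applies.

1. Confirm that transcription begins at the intended position in every construct, so that the designed lengths are the real ones.

2. Review the folding predictions. Pairing probabilities should come from a partition function over each complete mRNA, including the coding region and 3ʹ UTR, and each leader should be almost wholly unpaired.

3. Subtract background luminescence, and express both signal and mRNA relative to the same amount of cells. Divide signal by mRNA for each culture.

4. Divide each ratio by the mean for the 70-nucleotide leader. Plot these values against length, showing the spread among replicates. The fraction of translation sacrificed is one minus the plotted value.

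5. Inspect the shape. A smooth fall of around twofold over such a span is unremarkable, although that guide comes from one reporter under normal growth. As routine, record base composition and adenine-rich tracts, since those tracts can raise translation slightly and soften a decline.

6. Read the cost of each spacer from the plot, and choose a length whose output meets the laboratory's needs.

A broader claim would call for the usual controls. An independently designed leader at one length tests for quirks of sequence, though not for biases shared through the design rules. A stable hairpin far from the cap should cut output by about tenfold or more if initiation requires scanning.

For the present purpose, the gentle decline can be taken at face value as the cost of lengthening this leader.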